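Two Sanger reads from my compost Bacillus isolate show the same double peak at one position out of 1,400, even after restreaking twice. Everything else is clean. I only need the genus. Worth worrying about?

No, that won't affect your genus call. Bacillus and its relatives typically carry around ten copies of the 16S gene, and the copies often differ at a few positions. PCR amplifies them all together, so a difference between copies appears as a reproducible double peak that no amount of restreaking will remove. A mixed culture would usually give you many double peaks, clustered in the variable regions.

Mark that position with the appropriate IUPAC ambiguity code, trim the poor ends and search the consensus against EzBioCloud or the NCBI 16S ribosomal RNA database, restricted to type material. One base in 1,400 changes the identity by only 0.07%. If the best hits are around 98% or higher and all belong to one genus, you can report that genus with confidence. There's no need to clone or resequence.

Do check the current name of your closest match in LPSN. Many former Bacillus species have been moved to genera such as Priestia, Peribacillus and Cytobacillus, and older records may still carry the previous name.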